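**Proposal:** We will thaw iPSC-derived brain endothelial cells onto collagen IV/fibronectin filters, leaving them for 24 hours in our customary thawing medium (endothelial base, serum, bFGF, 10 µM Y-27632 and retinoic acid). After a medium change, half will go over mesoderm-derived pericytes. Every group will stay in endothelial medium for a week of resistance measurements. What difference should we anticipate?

**Review:** Most readers would worry that differing media could explain any effect, but all groups share one medium.

More relevant is that the control is handled just before testing, which can make preparation damage look like biology. Some yeast mutants die in the saline used to dilute them, probably osmotically, so colony counts understate their survival. Likewise, brain endothelial cells plated without ROCK inhibitor can lose half their resistance, and its restoration by pericytes resembles induction.

This depends on an unprotected plating step, typical of fresh cells. Yours are all thawed, and your routine already supplies the inhibitor at the right dose for the right time.

Proceed as written. Expect high, stable monocultures and probably little added by pericytes, although lines may differ. If cocultures consistently exceed such a control, you can read that in the ordinary way, as evidence of further tightening.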